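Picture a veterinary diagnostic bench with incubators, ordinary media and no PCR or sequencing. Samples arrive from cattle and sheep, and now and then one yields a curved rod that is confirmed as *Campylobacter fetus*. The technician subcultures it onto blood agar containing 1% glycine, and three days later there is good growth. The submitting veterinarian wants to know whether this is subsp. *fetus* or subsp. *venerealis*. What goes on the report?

For now, you write "*C. fetus*, subspecies undetermined; *venerealis* not excluded." Tradition says that growth means *fetus*, but *venerealis* can tolerate up to 1.1% glycine, so tradition can hide a notifiable cattle disease. You need to see growth above 1.1%.

Pour a series, say 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v), counting the blood in the final volume. Inoculate duplicates from a McFarland 1 suspension and incubate microaerobically at 36–37°C for about three days. Then find the highest concentration with clear growth, and test H2S production and selenite reduction.

Growth above 1.1% with both tests positive suggests *fetus*. If growth stops at or below 1.1%, two positives suggest *venerealis* biovar intermedius, and two negatives suggest classical *venerealis*. Notice that only glycine separates intermedius from *fetus* here. Repeat anything borderline or discordant.

The evidence for this cutoff is limited, so check it with genetically typed controls of all three kinds. All should grow without glycine, and only *fetus* above 1.1%. Keep your calls presumptive, and send suspected *venerealis* for genetic confirmation.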